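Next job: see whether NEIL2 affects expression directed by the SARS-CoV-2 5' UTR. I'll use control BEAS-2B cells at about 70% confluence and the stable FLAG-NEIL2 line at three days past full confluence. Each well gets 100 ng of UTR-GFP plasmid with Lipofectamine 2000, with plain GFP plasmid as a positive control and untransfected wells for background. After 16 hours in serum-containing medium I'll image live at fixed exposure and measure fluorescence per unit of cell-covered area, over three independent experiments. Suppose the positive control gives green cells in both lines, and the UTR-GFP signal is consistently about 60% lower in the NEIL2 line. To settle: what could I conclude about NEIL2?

Lipofectamine 2000 delivers DNA by endocytosis, and the plasmid must then reach the nucleus, which happens most easily when the nuclear envelope breaks down in mitosis. Cells at 70% confluence are dividing and transfect comparatively well. BEAS-2B cells three days past confluence are crowded and dividing much less, so they typically take up less complex and get less plasmid into the nucleus. Fluorescence at 16 hours depends heavily on those steps.

Here, growth state differs along with NEIL2, and it pushes in exactly the observed direction. A 60% drop is only a 2.5-fold difference, which poorer delivery could easily produce on its own. Reduced translation in arrested cells could add to it.

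Seeing green cells with plain GFP shows that both lines can be transfected, but it does not show that they transfect equally. Dividing by cell-covered area corrects for coverage without measuring plasmid delivery. Three experiments would simply reproduce the same bias three times.

I could therefore conclude only that the overconfluent NEIL2 cultures give less reporter signal. I could not attribute that to NEIL2 or to the viral UTR.

The first check is to quantify the plain GFP wells, provided the images are unsaturated. If they also fall by about 60%, there is no evidence of a UTR-specific effect. If they hold steady, delivery becomes a poor explanation, although growth state could still affect translation through the UTR.

The better plan is to transfect both lines at about 70% confluence, ideally using an empty-vector stable line as the control. I should co-transfect an mCherry plasmid lacking the viral UTR, measure GFP relative to mCherry in transfected cells, and compare UTR-GFP with otherwise identical plain GFP in each line. A selective drop in UTR-GFP under those conditions, reversed by NEIL2 knockdown, would support NEIL2 reducing expression through this UTR.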